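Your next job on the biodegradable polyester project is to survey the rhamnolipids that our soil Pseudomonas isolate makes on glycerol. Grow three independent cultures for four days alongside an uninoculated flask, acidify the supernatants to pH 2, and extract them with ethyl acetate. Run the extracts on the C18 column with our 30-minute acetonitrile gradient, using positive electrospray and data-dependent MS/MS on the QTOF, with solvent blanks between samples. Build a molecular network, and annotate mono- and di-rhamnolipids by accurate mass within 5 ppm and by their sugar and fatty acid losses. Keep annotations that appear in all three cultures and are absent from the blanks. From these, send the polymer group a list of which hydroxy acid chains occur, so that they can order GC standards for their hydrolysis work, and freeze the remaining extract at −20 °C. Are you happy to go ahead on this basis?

What the polymer group needs from me is a list of chain lengths and unsaturation, so I only need to worry about errors that would make them order the wrong standards. Acidifying to pH 2 should protonate the rhamnolipids and move them into ethyl acetate. Negative mode would be the more usual choice, but these compounds ionize adequately as sodium or ammonium adducts, and their sugar and fatty acid losses should reveal the chains. I might miss trace congeners, though probably none of the major building blocks.

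Adducts could split one compound across the network, and sugar loss in the source could make a di-rhamnolipid look like a mono-rhamnolipid. Both would inflate a congener count, but neither creates a new chain length. I also may not distinguish C10-C12 from C12-C10, yet both call for the same standards. A chain lost in dehydrated form could be mistaken for an unsaturated one, but the intact precursor formula constrains that. Double-bond positions will remain unknown, so my list can only give carbon number and unsaturation.

The cultures differ from the uninoculated flask in everything four days of growth produces, including lysed cells and possibly polyhydroxyalkanoate, which has similar hydroxy acids. That would concern me if I were hydrolyzing the extract and measuring total chains. Here I am reading them from intact molecules that must also show rhamnose loss, so storage polymer and membrane lipids are unlikely to qualify. The uninoculated flask covers medium contaminants, and the solvent blanks reveal carryover. Requiring all three cultures may drop a rare chain, but that is a sensible bias for a purchasing list, and the frozen extract lets me revisit it.

Yes, I am happy to go ahead as described. I will start the three cultures and the uninoculated flask, and send the polymer group the chains supported by MS/MS in all three.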